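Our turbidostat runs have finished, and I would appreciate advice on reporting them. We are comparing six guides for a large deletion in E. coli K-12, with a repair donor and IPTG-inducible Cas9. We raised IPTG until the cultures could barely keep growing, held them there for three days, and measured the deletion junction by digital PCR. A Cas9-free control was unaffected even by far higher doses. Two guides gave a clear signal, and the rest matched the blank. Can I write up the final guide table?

A table written now could call guides inactive when they were only short of Cas9. Your turbidostat found the most expression compatible with continued division. Cells being edited can tolerate several times that inducer level for a short period, as long as they can recover afterward.

Add a batch experiment first. Grow fresh, uninduced cultures and wash them. Expose them for one normal doubling time to roughly five times the IPTG concentration that stops growth, keeping within the range your control tolerates. Then spread them on plates without IPTG. Count the survivors and genotype recovered colonies, because junction DNA in the induced culture could come from dead cells. Use primers outside the homology arms and sequence the products.

The fivefold figure is a starting point with little evidence behind it. Bracket it with a lower and a higher dose, and include no induction and your original regime. Expect no gain if the promoter is already saturated or repair is the bottleneck.

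Report each guide by induction condition, and give zero among n colonies as a frequency below about 3/n.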